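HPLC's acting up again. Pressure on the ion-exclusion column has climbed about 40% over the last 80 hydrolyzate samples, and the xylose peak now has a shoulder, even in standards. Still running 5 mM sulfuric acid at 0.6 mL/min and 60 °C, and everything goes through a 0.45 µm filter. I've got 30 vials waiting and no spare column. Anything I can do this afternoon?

Yes. A fouled guard or column inlet is likeliest, followed by a void. Refrigerate the vials meanwhile.

1. Remove the guard, if fitted, and inject one standard. If pressure and shape recover, replace the guard before running samples.
2. Otherwise, check pressure without the column, and replace any blocked inline filter or bad fitting.
3. If it's the column and the manual permits, backflush to waste, detector disconnected, with your eluent at 0.1 to 0.2 mL/min and 60 °C for two or three hours. Retest, and continue overnight if it's improving.

A persistent shoulder suggests a void, so freeze the samples and order a column, or use an enzymatic xylose kit for urgent numbers. In future, acidify and chill hydrolyzates before filtering at 0.2 µm, since dissolved lignin can precipitate in the acidic eluent.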